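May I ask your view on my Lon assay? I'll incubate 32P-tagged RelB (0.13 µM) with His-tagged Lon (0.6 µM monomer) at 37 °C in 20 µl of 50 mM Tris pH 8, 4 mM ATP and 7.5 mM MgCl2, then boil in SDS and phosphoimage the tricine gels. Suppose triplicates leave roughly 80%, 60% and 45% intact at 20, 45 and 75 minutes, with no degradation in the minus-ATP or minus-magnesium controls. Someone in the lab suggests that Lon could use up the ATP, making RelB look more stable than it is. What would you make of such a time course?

Let's start with the ATP budget. Lon hydrolyses ATP even without substrate, so the suggestion is reasonable. At a rough 10 to 60 ATP per monomer per minute, 0.6 µM Lon would consume about 0.5 to 2.7 mM over 75 minutes. With so little RelB to stimulate it, we would expect the lower end, and even the upper end leaves ATP well above what Lon needs. The more credible concern is accumulating ADP, which inhibits Lon before ATP runs out.

Either problem predicts that degradation slows progressively, so we can test it with your numbers. Taking the negative natural logarithm of the fraction remaining and dividing by time gives 0.0112, 0.0114 and 0.0106 per minute. Those are almost identical. If we extend the first 20 minutes as a single exponential, we predict about 60% at 45 minutes and 43% at 75, against your 60% and 45%. The curve flattens on a linear plot simply because less RelB remains.

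To make RelB look substantially more stable, inhibition would have to set in almost immediately and then stay constant while ADP kept accumulating. That is an unlikely pattern. The last interval is about 15% slower than the first, but this amounts to two percentage points of band intensity, within ordinary gel error.

We can therefore read this as slow, approximately first-order, ATP- and magnesium-dependent degradation of RelB, with a rate constant near 0.011 per minute and a half-life of about 60 to 65 minutes. ATP depletion is not materially distorting it. A regenerating system would be an optional confirmation and should change little. We should report the half-life for this Lon concentration and buffer, since the rate in cells may differ.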